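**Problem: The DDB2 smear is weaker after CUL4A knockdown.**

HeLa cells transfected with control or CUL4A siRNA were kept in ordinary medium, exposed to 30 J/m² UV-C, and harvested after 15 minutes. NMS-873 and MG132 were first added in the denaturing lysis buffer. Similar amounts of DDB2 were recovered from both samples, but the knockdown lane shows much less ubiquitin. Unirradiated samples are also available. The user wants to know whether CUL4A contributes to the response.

A smear arises when molecules of one protein carry different numbers of ubiquitins and migrate to different positions. Its intensity reflects the balance of attachment and removal up to the moment of lysis.

Treating living cells with a p97 or proteasome inhibitor ahead of a stimulus can shift that balance downward, probably by tying up free ubiquitin. DDB2 can then gather at lesions despite being less modified. Here, however, the drugs first met the sample at lysis, after the response had occurred. They could not have limited its ubiquitin supply, so evaluate the knockdown in the ordinary way.

1. Confirm in the input samples that CUL4A protein has fallen.
2. Verify that all lysates received the same nuclease digestion, so that chromatin-bound DDB2 was equally accessible.
3. Choose an unsaturated exposure, measure the same region above DDB2 in every lane, and subtract background.
4. Divide each value by the DDB2 recovered in that sample.
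5. Normalize these ratios to the unirradiated control-siRNA sample, and compare the UV-induced rise between the two siRNAs.
6. Repeat with independent transfections, including a short time course to distinguish a smaller response from a delayed one.
7. Exclude off-target effects with a second siRNA or an siRNA-resistant rescue construct.

If the reduction holds, conclude that CUL4A contributes to UV-induced DDB2 ubiquitylation. Some remaining signal is unsurprising, because knockdown is rarely complete and CUL4B has overlapping activity. There is no need to redo the experiment with a drug-free buffer.

Should a later protocol move either drug into the medium before irradiation, check its effect against vehicle at that point. Laboratories disagree about the outcome of such pretreatment, and suppression may not occur in every system.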